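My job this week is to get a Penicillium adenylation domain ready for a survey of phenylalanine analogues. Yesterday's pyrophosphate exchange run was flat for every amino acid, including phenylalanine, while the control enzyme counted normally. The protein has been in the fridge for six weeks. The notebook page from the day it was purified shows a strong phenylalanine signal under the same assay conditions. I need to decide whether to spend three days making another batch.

A flat panel makes me pause, because exchange only sees adenylation that runs backwards. If this domain had never given a signal, I would rescreen it by hydroxylamine trapping, which reports the forward reaction, before blaming the preparation.

But this very batch exchanged with phenylalanine when it was fresh. Its reaction is therefore reversible under our conditions, and the panel contains a substrate. Yesterday's control also vouches for the shared reagents. The ordinary explanation, that the protein has deteriorated in storage, is the sensible one, and trapping would not change my decision.

I'll purify the same construct again and test it promptly by exchange, using 5 µM enzyme for two hours at 25 °C, with phenylalanine and a no-amino-acid control. Once the signal is back, I'll run the analogues and rank them as 100 × net counts / highest net counts.

If we later check carrier loading by intact mass, I'll look for the amino acid's mass minus 18.01 Da. Should several residues attach and obscure that shift, I'll drop substrate and ATP to about two equivalents.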